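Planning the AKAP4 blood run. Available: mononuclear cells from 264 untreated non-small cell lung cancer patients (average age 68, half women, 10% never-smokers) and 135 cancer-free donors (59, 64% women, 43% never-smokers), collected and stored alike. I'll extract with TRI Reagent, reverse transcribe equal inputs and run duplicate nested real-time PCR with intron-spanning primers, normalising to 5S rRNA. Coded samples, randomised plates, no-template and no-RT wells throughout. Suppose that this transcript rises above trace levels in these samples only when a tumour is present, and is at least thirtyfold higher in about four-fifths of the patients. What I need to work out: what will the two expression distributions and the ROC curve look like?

The donors should form one cluster at trace or undetectable levels, the patients should split into a large high group and a smaller low group, and the area under the ROC curve should be roughly 0.9.

About 211 of the 264 patients will be at least thirtyfold above trace, equivalent to roughly five or more cycles earlier after normalisation if amplification stays quantitative. The other 53 or so will lie among the 135 donors or between the two clusters.

The patients are older, more often male and more often smokers, so could that produce the separation? It would require one of those traits to raise AKAP4 without a tumour, which the premise excludes. The roughly 77 donors who have smoked will therefore sit at trace along with the never-smokers, as will the older donors and the men. Small differences within the trace range could reorder the low samples, but could not open a thirtyfold gap.

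As the threshold is lowered, the ROC curve will climb almost vertically to about 80% sensitivity with essentially no false positives. If the remaining patients are indistinguishable from donors, it will then run roughly straight to the top right corner, giving an area of 0.8 + (0.2 × 0.5) = 0.90. Modest elevations in those patients would push it a little higher. A cutoff in the gap should give about 80% sensitivity at close to 100% specificity.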